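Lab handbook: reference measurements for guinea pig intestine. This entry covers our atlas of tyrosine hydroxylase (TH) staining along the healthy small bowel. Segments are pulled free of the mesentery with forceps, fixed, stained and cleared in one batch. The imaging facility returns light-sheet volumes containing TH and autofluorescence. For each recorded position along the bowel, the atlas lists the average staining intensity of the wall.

Pulling on the mesentery can strip away outer muscle and myenteric plexus while leaving a tube that looks whole, even on a quick pass through the images. Simply outlining that tube could put damaged tissue into the atlas.

1. Make 3D surfaces of the entire coded specimen from both channels, and examine every face. The edge of a peeled patch is easier to recognize this way.
2. Keep only wall where both myenteric and submucosal plexuses are complete, using slices to resolve doubts. This matters most, because peeling removes a richly innervated layer. Discard specimens with no intact wall, but keep weakly stained intact areas, which may reflect biology.
3. Display TH and cut out bundles running in from outside. They raise the average and can survive outlining on autofluorescence. Go by their route, since thresholding could delete plexus too.
4. Leave out lumen and mucosa, which can contribute nonsympathetic signal.
5. Divide the original TH sum in this region by its volume, so differently sized regions are comparable.
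6. Record an untrimmed value alongside it. These precautions come from limited neonatal mouse examples, and their effect in guinea pigs needs checking.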